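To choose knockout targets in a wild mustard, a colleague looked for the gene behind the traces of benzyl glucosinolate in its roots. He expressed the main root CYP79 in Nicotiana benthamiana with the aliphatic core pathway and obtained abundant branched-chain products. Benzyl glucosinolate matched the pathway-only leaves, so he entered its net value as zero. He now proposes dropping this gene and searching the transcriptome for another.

The gene should stay on the list. His zero depends on the tobacco host making as much benzyl glucosinolate with the enzyme as without it. Highly active CYP79s can abolish that background, so he may have subtracted exactly the minor activity he was seeking.

He should repeat the infiltration, adding leaves with a similarly productive CYP79 that cannot use phenylalanine. Downstream genes and individual strain doses must match. His table should show raw concentrations for the candidate and both controls, along with detection limits.

If benzyl disappears with the unrelated enzyme but persists with his, weak phenylalanine use becomes plausible, and a microsomal oxime assay with that amino acid alone can check it. If the background holds steady, subtraction is reasonable. Suppression rests on few observations, so the added control is a diagnostic and should not itself be subtracted.

He also needs to try the aromatic core pathway, which may change the profile. Even a positive result would show only capability in this host. The knockout would test the role in roots.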